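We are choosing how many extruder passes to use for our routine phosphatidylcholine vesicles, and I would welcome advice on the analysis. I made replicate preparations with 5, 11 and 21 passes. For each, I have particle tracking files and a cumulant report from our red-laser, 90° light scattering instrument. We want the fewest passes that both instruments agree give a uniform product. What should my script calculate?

Above all, have the script take its statistics from the number-weighted tracking distribution, with no intensity conversion. Thin-shell reweighting seems the natural way to match light scattering, yet it hardly reconciles the diameters and commonly yields a relative variance only about 60% of the polydispersity index (PDI). You could end up approving too few passes because a broad preparation scored below 0.1.

Obtain that distribution through iterative maximum likelihood, since direct track sizing tends to broaden it. Initialise it uniformly, and exit when chi-squared for the predicted versus observed mean squared displacement histogram moves by less than 1%. Scale the bins to fractions pᵢ summing to one. Then output m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m², where dᵢ is bin diameter.

Tabulate m against cumulant diameter and RV against PDI, with weightings in the headings. A mean up to a fifth lower and widths about 0.05 apart are ordinary, although these are only rough empirical guides. Choose the lowest pass count at which both RV and PDI meet your limit across replicates.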